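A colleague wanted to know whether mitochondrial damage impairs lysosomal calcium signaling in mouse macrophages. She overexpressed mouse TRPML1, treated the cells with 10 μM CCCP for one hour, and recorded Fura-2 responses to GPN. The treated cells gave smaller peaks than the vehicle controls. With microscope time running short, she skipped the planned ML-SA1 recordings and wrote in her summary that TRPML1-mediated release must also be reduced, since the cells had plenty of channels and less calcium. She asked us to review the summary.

A Fura-2 peak forms when Ca²⁺ enters the cytosol faster than the cell removes it. GPN releases Ca²⁺ without TRPML1, so its peak roughly follows store content. Release by ML-SA1 instead scales with channel number × open probability × driving force. CCCP generates reactive oxygen species (ROS) that persistently raise TRPML1 open probability. This can lower the store while more than compensating for the loss, even with overexpression. The skipped recordings would therefore probably show a larger peak. She should proceed as follows.

1. Prepare sister coverslips for each treatment, and give each only one probe, in Ca²⁺-free solution containing 1 mM EGTA. Choose an ML-SA1 dose below saturation.
2. Subtract the baseline and calculate treated peak ÷ vehicle peak for each probe.
3. Compare the ratios. GPN below one with ML-SA1 above one suggests sensitization with continuing leak. Two ratios below one suggest depletion, although sensitization remains possible. A drop confined to ML-SA1 suggests fewer or inhibited channels.
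4. Patch whole endolysosomes, so that the pipette sets the luminal contents. Look for greater basal current in overexpressing cells and greater agonist-evoked current in untransfected cells.
5. Test the role of ROS with 5 mM N-acetylcysteine and, separately, with zebrafish TRPML1.1, which responds to agonists but not oxidants. Each should largely eliminate the rise in basal current. These controls are established for currents rather than Fura-2 peaks. Blocking the oxidant-activated channel may take extra inhibitor, such as 50 μM ML-SI3.
6. Measure lysosomal pH and test acute CCCP addition before invoking protonophore action. This dose is not expected to open TRPML1 directly or visibly alter LysoTracker staining, but that dye can miss small shifts.

Her revised summary should say that depletion by leak is inferred and that GPN can also mobilize ER Ca²⁺. She must measure the effect in macrophages herself, because a nearly empty store could cancel the enhancement.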